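Hydrolysis rates are used to decide how long a polymer solution can be stored. For dimethylaminoethyl acrylate polymers, the rule for simple esters, tenfold slower per pH unit, promises far too much protection from mild acid, probably because neighbouring amino groups alter local conditions.

Gene delivery has a similar difficulty. Vectors coated with the BaEV protein are calibrated on cells with an efficient receptor, so the same dose barely reaches human cells carrying only the alternative. Both predictions silently retain a property of the original material.

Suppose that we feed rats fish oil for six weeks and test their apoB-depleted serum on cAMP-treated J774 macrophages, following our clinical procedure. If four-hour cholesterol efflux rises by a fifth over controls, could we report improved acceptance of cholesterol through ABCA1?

Human serum is our simple ester or ordinary cell, and the retained property is its substantial ABCA1 share. We could therefore credit the wrong route. With mouse serum, ABCA1 supplies only about 1 point (range 0–2) of a 10–12% total, severalfold less than human experience can suggest. Rats may be similar, but that needs checking.

1. Prepare cells with and without 0.3 mM cpt-cAMP for 16–18 hours.
2. Run every serum on both at 2.8% supernatant, at least in triplicate.
3. Subtract the matching serum-free blanks, then subtract untreated from treated efflux.
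4. Attribute the rise to ABCA1 only as far as this difference increases across animals.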